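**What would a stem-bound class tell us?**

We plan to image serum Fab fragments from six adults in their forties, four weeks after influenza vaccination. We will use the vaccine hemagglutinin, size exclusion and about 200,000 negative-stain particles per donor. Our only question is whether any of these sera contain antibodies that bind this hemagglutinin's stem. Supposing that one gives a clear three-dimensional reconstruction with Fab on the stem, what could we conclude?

**Best answer**

You could answer yes. Your plan does require bound partners to last through a separation, which tends to remove the loosest. In previously exposed adults, recalled Fabs that favour an older strain probably detach from the vaccine antigen this way. That is why a full list of boosted sites calls for older antigens and paired bleeds.

For such losses to mislead, however, your claim must depend on completeness or on something being absent. Yours rests on a sighting. Fabs may well fall off in your experiment, but their departure cannot put a Fab on the stem.

Go ahead with the vaccine antigen alone. Incubate overnight, purify, stain and classify as usual, and report that this donor's serum contains antibodies to that stem.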